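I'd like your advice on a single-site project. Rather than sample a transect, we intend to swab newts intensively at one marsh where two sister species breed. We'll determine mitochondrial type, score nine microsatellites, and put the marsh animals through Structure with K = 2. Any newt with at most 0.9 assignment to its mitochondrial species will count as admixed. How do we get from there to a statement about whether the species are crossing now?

The most important change is to sample beyond the marsh. With a small panel, Structure can show admixture in pure animals, especially when a shared site is analyzed alone. You need to find out whether it does so with your newts.

1. Collect references of each species from sites where it lives alone, outside the contact zone. Type the same loci and include these animals in your K = 2 run, keeping the 0.9 threshold.

2. Build test genotypes from those references, covering both pure species, F1s, F2s and backcrosses in each direction. The R package hybriddetective can generate them. Analyze them with your field settings.

3. Calculate the fraction of pure test genotypes flagged and the fraction of hybrid ones detected. The first is the background that your marsh result must clearly exceed. If the second is low, an absence of flags won't show that the species are isolated.

4. Repeat the field analysis with different subsets of marsh and reference newts, and watch whether the calls persist.

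5. If you also run NewHybrids, put it through the same test. It can catch real hybrids that Structure misses, at the price of more false calls. Keeping only newts flagged by both can lose real crosses, and both can be wrong about the same animal. Likewise, don't treat the other species' mitochondria as sufficient evidence of present-day mating.

6. Report hybridization if pure test genotypes are seldom flagged, hybrid ones are detected, and the marsh rate is far above background across subsets.

If the panel falls short, first try a threshold that demands more admixture, and retype the suspects with references of both species at thousands of SNPs. That will distinguish pure newts from recent hybrids. If you can't run the simulations, describe the flagged animals as putative hybrids and save their DNA so that SNPs can decide the question.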